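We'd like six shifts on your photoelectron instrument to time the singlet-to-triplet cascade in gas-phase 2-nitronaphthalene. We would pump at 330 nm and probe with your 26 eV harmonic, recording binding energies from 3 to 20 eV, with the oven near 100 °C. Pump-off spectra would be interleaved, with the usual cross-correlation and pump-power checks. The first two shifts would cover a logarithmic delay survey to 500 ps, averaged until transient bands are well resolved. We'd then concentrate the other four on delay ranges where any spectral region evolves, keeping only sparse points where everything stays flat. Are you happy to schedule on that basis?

At 100 °C, 2-nitronaphthalene is molten and should supply usable vapor while remaining far below the temperatures at which simple nitroaromatics decompose. The pump-off spectra will show what reaches the interaction region and track any drift in its density.

A 330 nm photon then deposits 3.76 eV. With an ionization energy near 8.7 eV, the initially excited singlet should appear around 5 eV binding energy. Triplets should lie from there to somewhat above 6 eV, inside the recorded window and below the strong ground-state bands. Absorption of a second pump photon could divert molecules into other channels, but the power checks address that.

The excited population may cross to an upper triplet, relax to the lowest triplet, return to a hot ground state, or eventually lose NO or NO₂. A low-energy probe could lose sight of it along the way, making continued dynamics look like an empty, flat trace. At 26 eV, every one of these species can be ionized, and the 3 to 20 eV window includes their leading bands as well as the parent bleach. Molecules travel well under a micrometer in 500 ps, so escape from the probe volume is negligible.

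The resulting electrons are finally sorted by delay. Intersystem crossing may take only a fraction of a picosecond, but a logarithmic grid is densest at early times, and the cross-correlation establishes what can be resolved. A sequential population cascade is unlikely to appear and vanish entirely between later survey points. Singlet and triplet bands could overlap, which is a real risk for assignment. However, evolution in any spectral region earns dense sampling, and if two states looked identical everywhere in a well-averaged survey, closer delay spacing would do little to separate them. The retained sparse points still constrain plateaus and slow changes.

The allocation therefore puts the time where the kinetic information is, and the six shifts can be scheduled as proposed.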